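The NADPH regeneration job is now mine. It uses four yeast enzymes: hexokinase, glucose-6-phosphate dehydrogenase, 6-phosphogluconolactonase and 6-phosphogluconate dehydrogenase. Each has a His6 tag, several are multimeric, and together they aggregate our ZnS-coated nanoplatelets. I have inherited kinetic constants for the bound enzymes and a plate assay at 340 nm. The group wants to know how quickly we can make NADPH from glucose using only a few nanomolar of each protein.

The first thing to settle is how the proteins meet the platelets. Dropping platelets into an enzyme cocktail is easy, but the tags attach rapidly and hold, probably fixing neighbors without regard to the pathway. Loading in reaction order should give more flux, and loading backward should give less.

I will put platelets in buffer, add hexokinase, mix gently and wait 10 minutes. Glucose-6-phosphate dehydrogenase, the lactonase and 6-phosphogluconate dehydrogenase will follow one at a time, each with the same wait.

A second preparation will get a quarter of the platelets ahead of each enzyme, with 10 minutes between additions. Fresh portions help with quantum dots but are unproven with platelets.

Experience elsewhere is mixed, so I need my own triplicates of both preparations, the cocktail version and free enzymes. All will have identical enzyme concentrations and the same final incubation before I add glucose and cofactors and read without shaking.

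With the fastest version, I will titrate platelets, watching for precipitation, and choose enzyme ratios by simulation from the bound-enzyme constants.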